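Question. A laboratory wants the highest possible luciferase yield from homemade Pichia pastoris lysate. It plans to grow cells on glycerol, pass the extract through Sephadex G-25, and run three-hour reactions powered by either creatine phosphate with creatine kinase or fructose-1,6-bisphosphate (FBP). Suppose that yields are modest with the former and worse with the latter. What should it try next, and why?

Model answer. Two systems that work differently are being judged after the same processing. Such a ranking partly measures how well the processing suits each, and may change when it changes. Clinical Candida isolates, for example, can seem harmless in a medium that discourages their invasive filaments, although a reference strain still damages cells in it.

Here the common step is the G-25 column, which removes small molecules. Creatine phosphate needs little besides its added kinase, but FBP requires the extract's glycolysis, which probably needs some of what was removed. Dropping FBP could mean losing the more productive option.

The laboratory should remake the lysate without gel filtration or dialysis, desalting only a portion. It should test both sources in both portions at 20 mM, with 35% lysate, the same reporter and no-template controls. Limited evidence suggests that FBP can yield about twice as much as creatine phosphate in crude lysate. Restoring NAD and phosphate does not appear equivalent, and NAD should be left out of crude reactions unless shown to help, because it can lower yield.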